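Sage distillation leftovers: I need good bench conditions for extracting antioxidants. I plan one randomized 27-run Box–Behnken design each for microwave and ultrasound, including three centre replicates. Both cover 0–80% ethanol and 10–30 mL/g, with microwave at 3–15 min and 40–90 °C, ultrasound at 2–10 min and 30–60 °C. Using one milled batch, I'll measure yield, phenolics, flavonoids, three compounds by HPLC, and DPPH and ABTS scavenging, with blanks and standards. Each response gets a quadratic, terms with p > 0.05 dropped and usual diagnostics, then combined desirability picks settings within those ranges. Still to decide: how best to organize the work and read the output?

I start from what these extraction methods usually handle: dry, uniform plant powder that wets well and still contains its phenolics. Does distilled sage qualify? Distillation removes volatile oil and can leach some rosmarinic acid or convert carnosic acid to carnosol, but substantial nonvolatile antioxidants normally remain. That changes the starting composition without undermining comparisons within one batch. Retained water could matter, since a wet residue might add a few millilitres per gram. Dried to roughly 10% moisture, though, it adds only about 1% to the smallest solvent volume.

I also wonder whether the stated temperatures are attainable. The ethanol-rich mixtures boil near 80 °C, so the 90 °C microwave runs need closed, pressure-rated vessels, which are ordinary equipment for this work. Ultrasound needs a jacket or bath to hold its set temperature. With those in place, I see no obstacle, and four factors with 24 edge points and three centres make the correct Box–Behnken design.

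I would go ahead as planned. I'd dry and mix the batch, measure its moisture, and store portions cold and dark. I'd follow the randomized order, keep ramping, cooling, sonication amplitude and filtration consistent, and run HPLC promptly because carnosic acid degrades in solution. Expressing results per gram of dry residue will measure recovery, while results per gram of extract describe potency.

When reducing the models, I'd retain the parent terms of significant interactions and squares, then check lack of fit and predicted R². I expect ethanol to dominate, with rosmarinic acid favouring intermediate strengths and the diterpenes the upper end. Since phenolics, DPPH and ABTS overlap, I'd weight desirability so they don't swamp the HPLC results. Finally, I'd confirm each method's chosen settings with fresh extractions and compare the methods on those results, describing any boundary optimum as the best within the tested range.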